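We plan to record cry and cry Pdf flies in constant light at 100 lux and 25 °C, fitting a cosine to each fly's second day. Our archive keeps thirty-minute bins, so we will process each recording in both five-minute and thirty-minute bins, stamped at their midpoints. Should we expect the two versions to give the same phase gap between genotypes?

Wider bins can introduce a timing offset, but midpoint stamps take care of that.

What catches my eye is a genotype comparison under a single level of a continuous stimulus. If only one genotype is sensitive to that level, the setting helps decide the gap. That happens in these flies, for unknown reasons: cry controls barely move with brightness, while cry Pdf flies can look delayed in dim light and advanced in bright light.

To mislead you, however, brightness would have to differ between the things compared, or your claim would have to reach other intensities. You are comparing two versions of the same recordings. Wherever 100 lux puts a fly's peak, it puts it there in both.

Expect close agreement, since half an hour is short against a daily cycle. Record at 100 lux as planned, and compare the two estimates fly by fly.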